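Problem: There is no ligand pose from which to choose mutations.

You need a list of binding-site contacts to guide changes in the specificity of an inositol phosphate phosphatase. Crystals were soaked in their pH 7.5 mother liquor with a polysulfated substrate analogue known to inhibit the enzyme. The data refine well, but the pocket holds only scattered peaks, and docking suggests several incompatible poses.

Remedy: Obtain an occupied site before choosing residues, because those peaks cannot support a contact list. Such analogues may bind about a hundred times more weakly a few pH units from their best value. Profile IC50 at constant substrate, from pH 7.5 to well past the activity optimum. Repeat both soaking and cryoprotection wherever inhibition is strongest and diffraction survives, with concentrated fresh buffer and nearly saturated ligand. This behavior is not established for every enzyme, so follow your profile. Assign contacts only when omit density shows the complete analogue.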